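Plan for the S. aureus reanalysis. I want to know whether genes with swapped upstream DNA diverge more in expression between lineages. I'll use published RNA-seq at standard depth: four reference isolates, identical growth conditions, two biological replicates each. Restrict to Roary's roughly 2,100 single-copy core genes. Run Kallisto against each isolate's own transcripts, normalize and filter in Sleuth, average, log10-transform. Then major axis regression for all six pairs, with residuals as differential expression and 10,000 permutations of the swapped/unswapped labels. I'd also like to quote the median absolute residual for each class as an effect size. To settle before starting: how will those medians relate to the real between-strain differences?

The signal begins as a difference in transcript abundance between strains. Each culture adds variation in growth and harvesting, and sequencing adds counting noise. Mapping to each isolate's own transcripts avoids most losses from sequence mismatch, while filtering removes the noisiest genes, along with some real on/off differences. Normalization removes any global shift, leaving relative expression.

Averaging two replicates reduces noise, but what survives enters the residuals, and taking absolute values prevents it from cancelling. Could it dominate? As a rough estimate, replicate variation of 10–20% gives a standard deviation of 0.04–0.08 log10 units for a difference between two-replicate means. Distinct S. aureus lineages, which often differ in global regulation, plausibly have a true spread of roughly 0.15–0.3. Because variances add, midrange values of 0.06 and 0.2 give 0.21, only about 5% inflation. Noise would have to approach the true spread to change the interpretation, which is unlikely for adequately expressed core genes grown identically. Comparing replicates within each isolate will show its actual size.

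The regression then removes the overall trend and expresses what remains as a distance. Here the definition matters. With a slope near one, a vertical residual approximates the log10 expression ratio, whereas a perpendicular residual is that value divided by √2. A true twofold difference would appear as 0.30 or 0.21, respectively. This scaling affects both classes equally and leaves the permutation test unchanged, but it matters when quoting fold changes.

The medians should therefore mainly reflect real between-strain differences, with modest upward inflation from noise, proportionally greater in the less divergent class. They are reasonable effect sizes for typical relative divergence among the retained core genes. Quote vertical residuals from the major axis fit, or multiply perpendicular ones by about 1.41, before converting to fold change by raising ten to the median.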